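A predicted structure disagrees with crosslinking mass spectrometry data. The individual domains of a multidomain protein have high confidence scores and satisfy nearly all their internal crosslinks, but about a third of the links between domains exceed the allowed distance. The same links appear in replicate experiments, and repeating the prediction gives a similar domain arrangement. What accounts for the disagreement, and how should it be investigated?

Most likely the domain folds are right, but the protein adopts arrangements that one model doesn't capture. Crosslinks accumulate across an ensemble, including brief encounters. The next possibility is a single arrangement that was predicted incorrectly, followed by links between different copies of the protein. Repeated predictions share the same biases, and replicate experiments can reproduce misassignments, so neither settles it.

Start with the interdomain predicted aligned error (PAE). If it is high, the predictor never had confidence in the arrangement. Inspect the offending spectra for good fragmentation of both peptides and unambiguous sites, and check your cutoff, usually about 30 Å between alpha carbons for DSS or BS3. Overshoots of a few ångströms in loops mean little.

Then map the violations and try rigid-body modeling in IMP or HADDOCK, keeping the linkers flexible and withholding about 20% of the links for validation. If one new arrangement satisfies nearly everything, including the previously satisfied links, the prediction was probably misplaced. If different subsets demand incompatible arrangements, multiple states or oligomers are likelier. Adding conformers always improves the fit, so use as few as possible.

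The quickest bench check is to run the crosslinked sample on SDS-PAGE and analyze the monomer band separately. Links that disappear are probably intermolecular, and links between overlapping peptides in your existing data are another clue. Mixing nitrogen-15-labeled and unlabeled protein 1:1 tests this directly, provided subunits exchange. If you find mixed links, model the oligomer. Also try less crosslinker and shorter reactions, since links that appear only with heavy treatment may reflect rare or distorted states.

For independent evidence, I'd use SEC-SAXS to compare the original model, the refitted model and an ensemble, with FRET as the fallback if their overall shapes are too similar. Match ligands and modifications between prediction and experiment, because predictors often return a closed, ligand-bound shape even when no ligand was supplied.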